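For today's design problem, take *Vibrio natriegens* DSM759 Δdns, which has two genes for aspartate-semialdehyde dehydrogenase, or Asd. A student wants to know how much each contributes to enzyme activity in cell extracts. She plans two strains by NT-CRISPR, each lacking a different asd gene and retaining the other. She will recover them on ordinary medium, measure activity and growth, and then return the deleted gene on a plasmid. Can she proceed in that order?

She can, and the way to see it is to ask what each cell has left after editing.

Asd is needed to make diaminopimelate, or DAP, a building block of the cell wall. In this organism, trouble comes when you remove the last active Asd or the last active aspartate kinase. You get no mutants, even with DAP in the plates. The evidence for that is limited to one background, and nobody knows the cause. For such a deletion, you would try a fed strain and a complemented strain side by side before committing to a route.

Our student's strains each keep one asd gene. Both enzymes are active, and either single mutant grows unsupplemented. Her cells will go on making DAP, so whatever prevents rescue by feeding has no bearing on them. Complementing in advance would only add work.

Here is what she does. First, she designs a guide and a deletion template for each locus, checking that each guide targets only the intended copy.

Second, she edits two separate cultures of the parent, one for each gene, and recovers colonies on her usual selection medium without DAP.

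Third, she uses diagnostic PCR to confirm that the intended gene is gone and that the other is still present. She then cures the editing plasmid as usual.

Fourth, she grows the parent and both mutants under the same conditions, records their growth, and measures Asd activity relative to total extract protein.

Fifth, she returns each deleted gene on a plasmid, alongside an empty-vector control, to see whether any change is reversed.

When she writes this up, she should remember that two easy single deletions say nothing about whether DAP could support a double mutant. But her question doesn't require one. She should make the two strains on ordinary medium and complement afterwards, just as she planned.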